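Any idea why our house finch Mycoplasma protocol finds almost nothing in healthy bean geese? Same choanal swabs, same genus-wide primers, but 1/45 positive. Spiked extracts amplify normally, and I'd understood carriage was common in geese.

You're probably swabbing the wrong end. Finch M. gallisepticum lives in the eyes and upper airway, whereas goose mycoplasmas favour the cloaca and phallus. Carriage is common in healthy wild geese, but throat swabs miss most of it. Switch to cloacal swabs, gently rotated against the wall 1 to 2 cm inside the vent, and pair them with choanal swabs for the next 15 to 20 birds to compare sites.

Carriage may vary with population and season, but choanal swabs alone can't show that yours is low.

Your spikes argue against inhibition but don't test primer coverage or DNA recovery. Keep using them, since faeces can inhibit PCR. Before resampling, align the primers against M. anserisalpingitidis, M. anseris and M. cloacale, and test your extracts for a host gene. Mismatches call for different primers, and weak host signal calls for better swabbing or extraction.

If those checks pass and cloacal swabs are negative too, sequence your one positive and report the low prevalence for each site.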